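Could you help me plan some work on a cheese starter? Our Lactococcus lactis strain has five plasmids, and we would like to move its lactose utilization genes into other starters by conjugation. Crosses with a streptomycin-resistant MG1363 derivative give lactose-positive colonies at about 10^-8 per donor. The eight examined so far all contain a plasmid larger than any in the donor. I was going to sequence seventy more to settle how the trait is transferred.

Your large plasmid may be a fusion, but seventy more colonies would show only what MG1363 recovers. When transfer is this scarce, another recipient may yield other products, even at a similar frequency. That can happen between recA⁻ E. coli strains. The evidence is limited, comes from enteric bacteria and is mixed across labs, so test whether it applies to Lactococcus.

1. Choose three lactose-negative, counterselectable recipients, such as marked derivatives of MG1363, IL1403 and an unrelated cured starter. Cross each of four independent donor cultures with all three.
2. Screen about 25 colonies per recipient, from all crosses, for the lactose genes and each replicon. Keep the results apart, adding a fourth strain if they diverge.
3. Use long reads on the donor and representatives of each class to identify fusions or insertions.
4. Electroporate each product into one plasmid-free lactococcal host. Mate it onward into a shared recipient and its original recipient.

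Much higher onward transfer suggests that a rare rearrangement created an efficiently conjugating plasmid. If none is detected, record the detection limit and look for a helper left in the donor.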